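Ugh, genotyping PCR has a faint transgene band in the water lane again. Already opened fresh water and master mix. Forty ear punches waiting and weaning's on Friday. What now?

My bet is contaminated primers, since you've already replaced the water and mix. Next likeliest is old amplicon or transgene plasmid on your pipettes, racks or tubes, especially if the same pipette loads gels. The third possibility is spillover from a neighbouring well. If the band is actually fuzzy, under 100 bp and smaller than your positive, it's probably just primer dimer.

Order new primers now in case the stocks are affected. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it ten minutes and rinse with water, as ethanol won't destroy DNA. Then set up away from the gel area with filter tips, unopened tubes and pipettes borrowed from someone who never handles your transgene.

Run one small test today while the punches digest in fresh lysis buffer. Make three water controls with your old working primers and three with fresh dilutions from stock, plus a known wild-type and a positive. Cap the blanks before opening any DNA, and leave empty lanes beside the positive. If only the old primers give the band, bin them. If both sets are clean, it was your equipment or loading, so keep the new setup. If both show it, suspect the stocks and use the new order.

Once the blanks are clean, run all forty at about 30 cycles, with a blank every ten samples, and freeze single-use primer aliquots for next time. If the band persists, use a pair with at least one primer outside the old amplicon, which defeats product carryover, or send tissue to a genotyping service.

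Friday needn't depend on any of this. Wean on schedule by sex and ear mark, keep everyone until you have a clean run, and repeat any faint positives before calling them.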